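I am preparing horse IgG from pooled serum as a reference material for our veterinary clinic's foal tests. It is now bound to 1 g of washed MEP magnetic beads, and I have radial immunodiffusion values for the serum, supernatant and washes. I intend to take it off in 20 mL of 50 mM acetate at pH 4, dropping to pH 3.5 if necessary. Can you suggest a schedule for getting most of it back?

At 50 mg/mL of beads, such dilute acetate will probably strand most of your IgG at either pH. Plan on stronger buffer and a thinner slurry.

Evidence is mixed and horse IgG may differ, so first screen small portions at 20 mg/mL across 0.05–1 M acetate, pH 4. Follow IgG by immunodiffusion and albumin by gel, since added strength costs purity.

Use the least concentrated buffer that suffices, provisionally 0.5 M. Suspend the batch in 50 mL, mix for ten minutes, collect, and repeat, aiming for about nine tenths overall.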